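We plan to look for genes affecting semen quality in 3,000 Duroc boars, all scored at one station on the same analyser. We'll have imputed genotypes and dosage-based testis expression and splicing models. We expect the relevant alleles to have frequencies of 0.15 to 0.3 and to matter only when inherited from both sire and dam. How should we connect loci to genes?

Differences between laboratories often plague semen scores, but a single station and analyser remove that worry.

Notice instead that your expected response is flat and then falls. Any test built on proportional change detects such a pattern inefficiently.

For your boars, the flat part runs from noncarriers to heterozygotes. An additive scan would theoretically retain only a quarter to a half of the chi-square signal, leaving moderate loci and their genes undiscovered.

In cattle, a workable approximation is to pair recessive GWAS statistics with ordinary dosage models. I suspect it will help in pigs too, and comparing scans will show whether there is signal to gain. Fit mixed models coded 0/1/2, 1/0/0 and 0/0/1. Select the more significant recessive coding at each variant, reversing effects from 1/0/0. If recessive peaks are stronger, enter those statistics unthresholded into S-PrediXcan and coloc.abf. Size the windows to your line's linkage disequilibrium, look for inflation elsewhere, and keep only significant genes with PP.H4 above 0.8.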